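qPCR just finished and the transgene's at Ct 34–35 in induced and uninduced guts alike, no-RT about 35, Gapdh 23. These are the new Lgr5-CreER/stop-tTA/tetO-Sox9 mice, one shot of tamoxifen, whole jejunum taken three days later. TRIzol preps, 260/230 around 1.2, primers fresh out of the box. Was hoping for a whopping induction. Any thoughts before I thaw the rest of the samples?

Keep the rest frozen for now. Your signal matches the no-RT, so the transgene is undetected, but this run can't tell you whether induction failed. My bet is that too few cells were expressing for these preps to pick up.

- Lgr5-CreER is mosaic, one dose recombines only some stem cells, and whole jejunum at day three dilutes them heavily. Try 2 mg tamoxifen daily for five days and isolate crypts about a week later.
- The primers are unproven. Run a dilution series of plasmid or, if the amplicon allows, transgenic tail DNA, and redesign if efficiency is poor.
- Gapdh at 23 is late, as I'd expect about 17 to 20, and your 260/230 suggests reagent carryover. Column-clean the RNA with DNase and check its integrity. A tenfold cDNA dilution should add 3.3 cycles, and much less means inhibition.

Also confirm that the mice aren't on doxycycline, which switches tTA off.

I'd test the primers and cleaned RNA first, then PCR across the stop cassette using DNA from one induced gut. No excised band points to tamoxifen or Cre, while excision with a working assay points to dilution or a silent tTA or responder. A stop-tTA line that works elsewhere can fail outright in a new cross, so if crypts stay negative after five doses, check tTA mRNA and consider another tTA line. Fix a Swiss roll next time, because staining for a transgene tag or transcript will reveal scattered positive crypts.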